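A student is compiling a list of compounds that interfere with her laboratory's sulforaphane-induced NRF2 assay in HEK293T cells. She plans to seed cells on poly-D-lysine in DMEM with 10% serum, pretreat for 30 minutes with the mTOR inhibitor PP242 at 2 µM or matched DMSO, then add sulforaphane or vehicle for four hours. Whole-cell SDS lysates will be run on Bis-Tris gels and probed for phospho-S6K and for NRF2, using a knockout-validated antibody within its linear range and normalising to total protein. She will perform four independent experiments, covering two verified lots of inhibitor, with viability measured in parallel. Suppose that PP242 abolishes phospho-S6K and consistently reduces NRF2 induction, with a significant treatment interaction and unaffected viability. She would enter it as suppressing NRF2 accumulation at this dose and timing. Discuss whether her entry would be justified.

Sulforaphane raises NRF2 mainly by modifying KEAP1, allowing newly made NRF2 to escape degradation. Accumulation therefore requires continuing translation, which an active-site mTOR inhibitor such as PP242 can reduce. The effect might thus reflect a general slowing of protein synthesis, with nothing specific to NRF2 regulation. That would undermine a mechanistic claim, but a compound acting this way still belongs on a list of things that interfere with the assay. Likewise, PP242 may inhibit other kinases at 2 µM, and loss of phospho-S6K does not prove that mTOR is responsible, but her entry names no target.

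Normalisation deserves attention because the treatment could alter the reference as well as the signal. Total protein, however, is dominated by long-lived species and should change little in four and a half hours. Any small decrease would tend to raise normalised NRF2 and understate the suppression. Matched DMSO accounts for the solvent, while poly-D-lysine and unaffected viability make selective loss of cells an unlikely explanation.

The band could also fall if NRF2 moved into a poorly extracted compartment, or if the antibody followed another protein. Whole-cell SDS lysis recovers both nuclear and cytoplasmic pools, and knockout validation addresses the misleading bands that can run near NRF2. Working within the linear range makes the intensities comparable.

A further possibility is that PP242 lowers basal and induced NRF2 proportionally, leaving the fold response intact. Her design includes inhibitor without sulforaphane, so this would be visible, and less protein would still have accumulated. The significant interaction supports a smaller induction on the scale analysed, and agreement between two verified lots argues against a contaminant. A single time point cannot separate a delay from a lasting block, but she restricts the statement to this timing.

Her entry would very probably be justified as worded. The risk that these results would misrepresent reduced NRF2 accumulation at this dose and timing is low, and she should go ahead as planned.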